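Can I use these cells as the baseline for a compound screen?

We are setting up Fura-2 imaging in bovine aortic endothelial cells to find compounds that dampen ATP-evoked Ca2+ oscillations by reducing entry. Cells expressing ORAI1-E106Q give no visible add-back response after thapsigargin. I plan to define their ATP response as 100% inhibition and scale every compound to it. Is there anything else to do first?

First check that baseline against zero entry during ATP stimulation. A pore mutant can erase the visible add-back while apparently admitting enough Ca2+ to support spikes. If yours does, your scale will exaggerate inhibition. With carbachol, E106Q only partly suppresses oscillations in HEK293 cells but largely stops them in HSG salivary cells. Neither predicts your endothelium, and the hidden influx remains an inference.

Choose an ATP concentration at which most controls oscillate in 2 mM Ca2+. In one session, record control and E106Q cells with and without 5 µM Gd3+, ideally including an ORAI triple knockout to confirm the zero. If Gd3+ removes spikes that E106Q spared, residual entry is likely, and you should normalize to the zero-entry group instead.

Finish with thapsigargin to compare each cell's maximal entry with its activity. Tabulate oscillators, plateaus and nonresponders by coverslip, along with oscillator frequency, because a real inhibitor can turn plateaus into oscillations. If responses fade, repeat with 1 mM Gd3+, which also blocks extrusion. Returning spikes indicate that store cycling is intact.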